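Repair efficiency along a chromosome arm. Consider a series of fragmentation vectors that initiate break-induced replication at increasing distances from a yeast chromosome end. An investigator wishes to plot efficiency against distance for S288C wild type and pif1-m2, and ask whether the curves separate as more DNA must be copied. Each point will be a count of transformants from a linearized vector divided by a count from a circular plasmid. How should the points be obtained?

Both curves should use pRS416 as their denominator. An uncut vector with an origin and a telomere seed seems a closer match, but such a circle can give no transformants in pif1-m2 even though it requires no repair. The seed-free pRS416 transforms both strains.

At each distance, transform parallel aliquots with equal amounts of linearized vector or pRS416, and divide the first count by the second. Because a different control shifts the efficiencies, mixing controls could separate the curves artificially. Measure the entire wild-type curve with pRS416 before comparing it with the mutant's.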